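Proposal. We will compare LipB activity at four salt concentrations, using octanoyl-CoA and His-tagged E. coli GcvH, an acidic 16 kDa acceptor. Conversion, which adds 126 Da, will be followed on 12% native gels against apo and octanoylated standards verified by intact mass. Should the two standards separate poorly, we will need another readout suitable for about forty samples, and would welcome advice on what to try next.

Review. Poor separation would usually raise doubts that the standard is modified at all, but the mass verification disposes of that.

What interests me is that a method has been selected around a tiny mass difference in a small acidic protein. Detergent coats such proteins poorly, and their mobility in denaturing gels can depart widely from what their mass implies. Two nearly equal masses need not give one band.

The authors appear to have passed over SDS-PAGE as hopeless. They would then turn to lengthy native gel optimisation or forty chromatography runs, while missing a simpler option. Higher-percentage native gels may work, but that is untested.

I recommend ordinary 12% SDS-PAGE, preferably from the outset. Octanoyl-GcvH runs visibly faster than apo-GcvH there, by an unproven mechanism, and the pair is clearer than on 12% native gels. Quench aliquots directly in SDS loading buffer, to 1× final, and adjust loading and run length until the mixed standards resolve. After calibrating densitometry with known mixtures, report the fraction modified in each lane as lower / (upper + lower).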